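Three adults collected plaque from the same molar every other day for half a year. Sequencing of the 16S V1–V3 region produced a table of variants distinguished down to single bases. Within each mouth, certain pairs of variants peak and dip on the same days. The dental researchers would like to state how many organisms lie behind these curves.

A count based on ratio stability could fuse two genera or count one organism twice. Reads sample gene copies, so the expected ratio is R = Σaᵢnᵢ / Σbᵢnᵢ, where strain i has abundance nᵢ and carries aᵢ and bᵢ copies of the variants. Separate partners growing proportionally hold R constant, leaving memoryless noise. Shifting strains that carry both variants unequally make R autocorrelated.

Because R cannot reveal a and b, look them up. Classify each correlated pair and search both taxa's whole genomes. Exact matches at separate loci in one genome support merging. Close matches to different taxa, with poor cross-matches, mean two organisms. Anything else stays undecided.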